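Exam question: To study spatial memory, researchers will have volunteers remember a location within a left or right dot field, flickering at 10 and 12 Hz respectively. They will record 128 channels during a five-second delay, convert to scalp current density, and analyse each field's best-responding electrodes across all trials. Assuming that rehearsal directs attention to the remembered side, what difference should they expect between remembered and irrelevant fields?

Model answer: Any prediction depends on whether the best place to detect something is also the best place to see it vary. Uniform amplification produces a difference shaped like the original signal. Expansion produces a difference around the margins, which a measurement confined to the centre can overlook.

If rehearsal simply amplifies the flicker response, power should rise at the selected electrodes, which will usually be contralateral. Attention sometimes acts that way. However, its effect can also appear ipsilaterally while the response still peaks contralaterally, with expansion a possible but untested reason. The researchers could then see a small difference or none, even though rehearsal engages attention exactly as assumed. They would risk rejecting a correct account of memory.

An increase at those electrodes is thus not assured, and the location for this task must be established by searching both hemispheres. They should form remembered-minus-irrelevant maps for every volunteer and field, then apply a cluster-based permutation test to all electrodes, flipping the signs of whole maps at least 1,000 times and correcting for the two tags. Finally, they should plot both conditions beside their difference. Pure gain should reproduce the response's shape, whereas a displaced difference would suggest a changed topography.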